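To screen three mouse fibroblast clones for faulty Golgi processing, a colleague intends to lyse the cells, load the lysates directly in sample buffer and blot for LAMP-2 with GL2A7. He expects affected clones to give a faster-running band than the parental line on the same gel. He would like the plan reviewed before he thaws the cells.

The antibody suits this screen. Its weakness appears after PNGase F treatment, when the LAMP-2 signal disappears from fibroblast blots. That outcome varies by lab, so anyone digesting should check it with an enzyme-free control and a LAMP-1 blot. His samples, however, go straight from lysis to the gel. GL2A7 detects LAMP-2 in undigested lysates even when its glycans are incompletely processed, so the faster forms should be visible. He should thaw the cells and compare band positions with GL2A7 as proposed.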